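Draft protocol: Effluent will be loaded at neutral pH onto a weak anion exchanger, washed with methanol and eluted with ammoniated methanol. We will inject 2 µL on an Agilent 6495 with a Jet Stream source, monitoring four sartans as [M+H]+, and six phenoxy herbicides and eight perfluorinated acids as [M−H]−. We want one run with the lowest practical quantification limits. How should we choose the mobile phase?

Comments: One eluent must serve several chemical families. Families can differ widely in how much their ionization depends on the additive, so a choice based on the typical compound can hide a heavy penalty for a minority.

Your fourteen negative-mode acids should differ by only 20–40% between 0.1% formic acid and 1 mM ammonium fluoride, suggesting that either will do. Yet on this source most sartans give roughly ten times the response in fluoride, so settling for formic acid could lose their trace peaks. The effect is unexplained and not widely replicated. Start with fluoride, and confirm it:

1. Prepare a mixed standard at 5–10 ng/mL, so that a tenfold rise stays linear.
2. Run replicates in both additives, with a thorough flush between. Use wide windows, because retention moves with pH.
3. Divide mean fluoride area by mean formic acid area for each compound, without averaging across the panel.
4. Let the strongly affected compounds decide. If the sartans gain as expected, and their weaker transitions improve in signal-to-noise, run all eighteen in 1 mM ammonium fluoride.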